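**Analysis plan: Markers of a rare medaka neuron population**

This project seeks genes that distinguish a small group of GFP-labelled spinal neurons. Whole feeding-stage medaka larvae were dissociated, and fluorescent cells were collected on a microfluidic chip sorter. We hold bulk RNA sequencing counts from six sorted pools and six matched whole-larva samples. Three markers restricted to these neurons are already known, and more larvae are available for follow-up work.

**Rationale.** Fold change alone will not determine our shortlist. These larvae have working digestive organs, whose cells may be collected through autofluorescence or weak reporter expression. Two-channel gating and visual inspection cannot exclude them, and consistent carryover can be highly significant across replicates.

A cell-type-exclusive gene has an enrichment near (s·x + b)/(r·x + b), where s and r are the type's fractions of sorted and reference RNA, x is its expression in that type, and b is our pseudocount. Hypothetically, take b = 1 count per million. A pancreatic gene with x = 50,000, s = 0.06 and r = 0.002 scores about 30. A perfectly specific neuronal gene with x = 10, s = 0.8 and r = 0.001 scores only about 9.

**Procedure.**

1. We will rank genes and record the source tissues of the leaders. A cluster of one organ's products will be treated as suspected carryover, and genes covarying with it across pools will be flagged. Filtering stress genes cannot replace this step.
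2. We will locate the three known markers and search at least to their depth. Broadly expressed genes will not be called absent because of low enrichment.
3. We will pass reporter-negative siblings through the original gate and divide their positive-event rate by the transgenic rate. An appreciable autofluorescent share will prompt tighter gating.
4. We will image transgenic viscera and test a pilot sort by qPCR for trypsin, elastase and chymotrypsinogen. If these are enriched, further sorts will use eviscerated larvae or a second label. Steps 3 and 4 rest on reasoning, so a second pilot will check their benefit.
5. We will select unflagged candidates throughout the search range, including plausible stress-like genes, for in situ hybridization in intact larvae.

**Acceptance criterion.** Only specific staining of the target neurons will establish a marker, since qPCR on sorted material would inherit any carryover. We will budget several probes for each marker needed.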